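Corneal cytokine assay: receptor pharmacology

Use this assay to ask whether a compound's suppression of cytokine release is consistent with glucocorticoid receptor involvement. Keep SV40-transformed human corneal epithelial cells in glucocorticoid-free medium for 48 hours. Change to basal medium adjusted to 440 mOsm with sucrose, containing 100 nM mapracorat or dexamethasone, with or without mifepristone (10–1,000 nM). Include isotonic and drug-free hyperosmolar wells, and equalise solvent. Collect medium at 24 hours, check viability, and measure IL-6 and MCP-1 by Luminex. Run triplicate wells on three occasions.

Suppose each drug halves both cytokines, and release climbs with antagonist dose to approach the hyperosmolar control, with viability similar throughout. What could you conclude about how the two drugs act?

Let's start with what receptor involvement predicts. If both drugs suppress cytokines through the glucocorticoid receptor, a competing antagonist should restore release progressively, up to about the level seen with hyperosmolar stress alone. Mifepristone binds that receptor with nanomolar affinity, so 10–1,000 nM against 100 nM agonist is a sensible range, and we see the predicted pattern.

Now we should ask whether mifepristone could produce that climb by itself. If we call the hyperosmolar control 100, each drug takes us to 50. An independent effect would have to nearly double both IL-6 and MCP-1, with no change in viability, and happen to bring us back near the control with both drugs. One route would be relief of background steroid suppression, but we have removed glucocorticoids for 48 hours and are working in basal medium, so there is little to relieve. Mifepristone can also be a partial agonist, but that would lower release and blunt the reversal, and we have nearly complete recovery. Wells with mifepristone alone in hyperosmolar medium would measure any such effect directly, though it is unlikely to be large enough to change our reading.

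We also know that mifepristone blocks progesterone receptors. For that to explain the result, both drugs would have to be acting mainly through those receptors. That is a poor fit for 100 nM dexamethasone, which strongly occupies the glucocorticoid receptor and has little progestational activity, and for mapracorat, a selective glucocorticoid receptor ligand.

So we can conclude that both drugs suppress hyperosmolarity-induced IL-6 and MCP-1 release in a mifepristone-reversible way, consistent with the glucocorticoid receptor mediating most of the effect in these cells. That answers the question the assay was built for. Matching suppression at one concentration does not tell us that they are equally potent, or that they use the same transcriptional mechanisms downstream of the receptor.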